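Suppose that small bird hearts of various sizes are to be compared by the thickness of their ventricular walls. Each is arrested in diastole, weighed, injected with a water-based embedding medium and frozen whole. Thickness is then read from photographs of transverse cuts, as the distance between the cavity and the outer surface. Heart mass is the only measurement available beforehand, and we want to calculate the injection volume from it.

A thickness reading requires a visible inner edge and an unbroken wall. The first requirement sets a minimum fill, because the cavity must stay outlined.

Freezing sets the maximum. Water expands as it solidifies, while frozen muscle barely stretches. This probably explains why even one stroke volume, easily held in life, can split the thin right ventricle after an apparently successful injection. The fill should therefore lie well below that volume.

To treat different sizes alike, take a constant fraction f of predicted stroke volume. For heart mass M in grams, each ventricle receives:

V = f × 0.175 × M^1.05 mL.

End-diastolic filling corresponds to f near 1.5, and f = 1 already risks rupture. The working choice is f = 0.5, which gives about 0.18 mL for a 2 g heart. Anything beyond V is withdrawn before freezing.

Reasoning alone cannot fix f, and the evidence for one half is modest. Check it by sectioning frozen spares, lowering f for tears and investigating leaks when cavities collapse. Holding f constant across groups then yields comparable thicknesses, although they need not match those in life.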